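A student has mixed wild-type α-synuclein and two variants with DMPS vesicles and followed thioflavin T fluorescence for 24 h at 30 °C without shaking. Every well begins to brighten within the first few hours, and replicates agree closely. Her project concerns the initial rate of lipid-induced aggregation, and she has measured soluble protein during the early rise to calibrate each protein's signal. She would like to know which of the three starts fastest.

On DMPS vesicles, a slow α-synuclein variant can remain flat or pause on a temporary plateau for 200–300 h before becoming far brighter than wild type. Claims about eventual signal, or about failure to aggregate, therefore require at least 400 h of recording.

This student, however, is measuring initial rates, and all three early rises lie within her record. Nothing that happens in the second week can change them. Her 24 h run is sufficient, and the ordinary analysis applies.

She should subtract the blank containing vesicles and dye, then fit a straight line to the early, approximately linear rise in each well, choosing the window by the same rule throughout. Because fibril forms can differ in brightness, she should convert each slope with that protein's own calibration:

Initial rate = fluorescence slope ÷ fluorescence gained per μM of protein aggregated.

She can then compare mean rates, with their spread across independent preparations. The protein with the highest rate starts fastest under these conditions, and she should report the fitting window alongside that result.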